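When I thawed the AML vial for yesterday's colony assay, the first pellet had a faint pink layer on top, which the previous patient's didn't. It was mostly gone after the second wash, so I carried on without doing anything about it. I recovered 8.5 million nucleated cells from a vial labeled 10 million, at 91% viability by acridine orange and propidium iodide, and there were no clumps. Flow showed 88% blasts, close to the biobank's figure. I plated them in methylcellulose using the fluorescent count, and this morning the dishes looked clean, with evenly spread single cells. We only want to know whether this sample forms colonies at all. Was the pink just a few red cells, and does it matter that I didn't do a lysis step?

Yes, it was almost certainly a few red cells, and skipping lysis doesn't matter here. Red cell carryover varies between patients and preparations, so one pink pellet and one white one is normal. Most red cells break up during freezing and thawing, and the remains wash away, as you saw.

Your plating density is sound because acridine orange and propidium iodide count nucleated cells, so mature red cells won't have inflated it. A few leftovers won't hinder colony growth either, and lysis would only have cost you cells and stressed freshly thawed blasts. With 85% recovery, 91% viability and the expected blast percentage, that was a good thaw, and evenly spread single cells are just what you should see the next morning.

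Leave the dishes at 37°C in 5% CO2, with an open dish of sterile water alongside so the methylcellulose doesn't dry out, and move them as little as possible. Have a look around day 7 and score at day 10 to 14. Decide your cutoff beforehand, commonly 40 or 50 cells for a colony, and note smaller clusters separately, since AML often makes mostly those. If growth is slow, give them until day 21 before calling it negative. Some perfectly healthy AML samples don't form colonies, so a blank result wouldn't implicate the pink layer.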